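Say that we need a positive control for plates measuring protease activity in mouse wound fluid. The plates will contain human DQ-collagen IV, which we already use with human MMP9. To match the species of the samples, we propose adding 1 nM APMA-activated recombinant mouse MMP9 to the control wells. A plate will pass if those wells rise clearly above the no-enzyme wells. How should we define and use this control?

Most people would match the enzyme to the animal and keep the substrate unchanged. To see what that does, write the control reading as F = B + S, where B is the no-enzyme background and S is the fluorescence released by cleavage.

A plate passes when F − B is clearly positive. That requires a working plate and an enzyme that measurably cuts this substrate at this dose. A low value therefore indicts the plate only if the second condition is already met.

Human MMP9 at 1 nM meets it on human DQ-collagen IV. For mouse MMP9 at 1 nM, practical experience predicts no usable S, for reasons unknown, even when the enzyme cleaves gelatin. Then F is approximately B on good and bad plates alike, and the control distinguishes nothing.

It follows that each control must pair an enzyme with a substrate it cleaves. To verify the mouse enzyme, use 1 nM on 25 µg/ml DQ-gelatin for 30 minutes, with its own blank. To pass the collagen plates, use 1 nM human MMP9 on 25 µg/ml collagen for three hours at 37°C.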